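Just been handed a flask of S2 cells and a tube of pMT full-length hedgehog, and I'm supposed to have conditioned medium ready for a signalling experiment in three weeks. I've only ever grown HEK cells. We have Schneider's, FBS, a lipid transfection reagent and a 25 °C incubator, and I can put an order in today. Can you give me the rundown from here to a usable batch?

Use transient transfection, since a stable line would take your whole three weeks. Collect in medium containing serum, because full-length Hh becomes lipid-modified and serum lipoproteins help release it.

1. Today, order copper sulfate to induce pMT, a water-dispersible cholesterol concentrate for cell culture, heparin and low-binding tubes. Source an antibody against the fly Hh N-terminal domain, empty pMT, a GFP plasmid with a fly promoter and, as a backup, pMT-HhN.

2. Grow the cells in Schneider's with 10% heat-inactivated FBS at 25 °C without CO2. They attach loosely, so pipette them off without trypsin. Split about 1:5 every three or four days, staying above 0.5 million/mL, and freeze some early.

3. Around day 5, seed 2 million cells in 2 mL per well of a six-well plate. Next day, transfect about 2 µg DNA per well, following your reagent's instructions. Include empty vector and GFP wells. If the reagent isn't recommended for insect cells, add Effectene or TransIT-Insect to today's order.

4. After 24 hours, change to complete medium with 1× cholesterol and 0.5 mM copper sulfate, from a sterile 100 mM stock. Hh needs cholesterol to cleave itself, and unlike HEK cells, S2 cells can't make it. Serum alone may fall short, so start supplementing a few days before transfection, leaving one well without to check the benefit. Try 20 µg/mL heparin in a spare well, as it can release surface Hh, though it may affect your assay.

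5. Harvest after 48 to 72 hours. Spin at 300 g for five minutes, then clear the supernatant at 3,000 g for ten. Keep it at 4 °C for a few days, or in single-use aliquots at −80 °C.

6. Blot cells and medium, expecting processed Hh near 20 kDa and some 45 kDa precursor in the cells. If precursor dominates, try 2× cholesterol. Test activity at 1:2, 1:4 and 1:8 against identically treated empty vector medium, which controls for copper and cholesterol carryover.

7. Around day 14, repeat the best condition in 10 cm dishes, scaling about sixfold.

If activity is weak, concentrate it five- to tenfold with a 10 kDa spin filter. If you don't need the cholesterol modification, HhN is usually secreted more readily and is the easier route.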